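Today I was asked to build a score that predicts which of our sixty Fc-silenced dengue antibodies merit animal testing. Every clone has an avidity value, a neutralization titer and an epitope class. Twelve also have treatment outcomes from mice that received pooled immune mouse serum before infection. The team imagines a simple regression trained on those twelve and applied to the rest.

My first concern is what the training labels mean. Each "failed" means failed against mouse antibodies. Human serum presents different competitors, and some labels could flip. Even a perfect fit could teach us to throw away useful treatments.

So most of the effort goes into new outcomes. I will request that the twelve be retested against human primary-infection sera of a nonchallenge serotype, ideally from at least two donors. Each serum needs its own dose pilot and nonbinding and protective antibody controls, and we need a nonimmune-serum group. I will record outcomes by donor and retain mouse-serum survival for secondary ranking.

The predictors need changing too, since avidity and titer are informative mainly within one epitope class. I want relative infection in K562 cells, meaning percent infected with serum and candidate over percent infected with serum only. It must come from the same donor's serum, at its peak enhancing dilution.

I will start with a threshold of 0.5 at 1,000 ng/mL, favoring lower values, and recalibrate against survival. That threshold is weakly supported, so the score will order the queue without eliminating anyone.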